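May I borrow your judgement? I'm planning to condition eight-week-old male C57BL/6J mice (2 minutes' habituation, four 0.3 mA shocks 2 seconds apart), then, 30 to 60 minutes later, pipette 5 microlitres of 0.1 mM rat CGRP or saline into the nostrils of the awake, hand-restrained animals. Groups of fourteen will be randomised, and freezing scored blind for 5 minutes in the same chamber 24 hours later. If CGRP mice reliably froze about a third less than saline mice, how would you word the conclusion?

I'll start with the peptide: 5 microlitres at 0.1 mM is 0.5 nmol, or about 1.9 micrograms. Some will be sneezed out, some swallowed and some degraded in the mucosa. The remainder can act on nasal vessels and trigeminal pathways or enter the blood, with probably only a small fraction reaching the brain. Variable losses would add scatter without manufacturing a group difference, but these routes leave the site of action open.

Meanwhile, the memory is still consolidating, so I wonder about restraining awake mice just then. Stress hormones can alter consolidation, but the saline mice get the same grip, volume and timing. To explain a one-third reduction, handling would have to differ substantially between randomised groups, and I see no reason it would. CGRP could interact with that brief stress, but this would still be an effect of CGRP under these conditions.

Next, the memory has to become measured freezing. Dosing follows training, so it cannot have changed shock sensitivity or initial learning. Could it simply change how the mice move at testing? CGRP clears from the circulation over minutes to tens of minutes, so very little should remain a day later. Its acute peripheral effects also tend to reduce movement, which would look like more freezing. A lingering motor effect large enough to explain this result seems unlikely.

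I would therefore accept the result and write: "A single intranasal dose of rat CGRP (0.5 nmol), given 30 to 60 minutes after conditioning, reduced contextual freezing at 24 hours by about one third relative to saline in male C57BL/6J mice, consistent with impaired consolidation or retention of contextual fear memory." I would add the confidence interval and make no claim about where the peptide acted.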